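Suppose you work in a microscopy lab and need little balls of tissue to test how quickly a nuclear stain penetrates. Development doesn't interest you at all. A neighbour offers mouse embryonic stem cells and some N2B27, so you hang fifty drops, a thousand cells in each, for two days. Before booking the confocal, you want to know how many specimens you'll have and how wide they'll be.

You might answer fifty, all alike. In N2B27, though, expect each drop to give several smaller aggregates of mixed widths, and width affects staining time. The familiar single ball belongs to drops with serum and LIF, or to N2B27 in round-bottomed wells. Evidence on the exact number is slim, so photograph ten intact drops and count and measure every aggregate. Multiply the average count by fifty, then by the fraction you recover. If you need matching specimens, use non-adherent round-bottomed wells, and confirm at two days that each holds one.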